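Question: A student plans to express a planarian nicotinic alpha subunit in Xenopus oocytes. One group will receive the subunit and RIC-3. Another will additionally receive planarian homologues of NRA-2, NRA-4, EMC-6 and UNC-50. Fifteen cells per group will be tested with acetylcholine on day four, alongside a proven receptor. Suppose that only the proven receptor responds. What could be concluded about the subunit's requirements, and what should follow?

Model answer: Four factors change simultaneously, so the experiment measures only their net effect. A net effect of zero can mean either that nothing helps or that help is cancelled. Cancellation is plausible among overexpressed assembly factors, since a partial set may disturb the pathway and their RNAs may compete for translation.

The control shows that the oocytes and rig work, but cannot distinguish those explanations. Suppression by pooled helpers occurs with a nematode homomer, and is a possibility to test in this flatworm. If it applies, the student would wrongly infer that the subunit needs a partner subunit or an undiscovered helper.

The sound conclusion is only that these two mixtures gave no detectable current. Accessory effects are not necessarily additive, so all four proteins remain candidates. Each should be added individually to subunit plus RIC-3, with the NRA homologues separated although they may normally associate. The student could begin with 12.5 ng of each cRNA in 50 nL and compare 12 to 15 cells per group on one day. Current in any such group would show that the pool had concealed a helper. If none responds, pairs come next. Otherwise the best group should be confirmed in another batch and become the standard that any larger combination must beat.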